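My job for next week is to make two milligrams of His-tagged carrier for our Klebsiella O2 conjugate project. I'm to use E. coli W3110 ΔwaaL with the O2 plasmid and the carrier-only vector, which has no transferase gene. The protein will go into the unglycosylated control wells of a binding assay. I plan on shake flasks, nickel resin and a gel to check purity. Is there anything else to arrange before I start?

The host makes me pause for a moment. W3110 ΔwaaL still has wbbH-wbbL, and those genes hold back glycosylation when PglL is moving O2 onto a carrier. If I were making the conjugate, I would measure the modified fraction and, if it were low with O2 synthesis confirmed, delete the block and compare strains.

But my vector has no transferase. Nothing in these cells will attach O2 to the carrier, and bare protein is exactly what the control wells need. There is no transfer for those genes to suppress, so another knockout would cost time and buy me nothing.

What I do need is clean, intact protein at a known concentration. I'll confirm that I have the right vector, induce as usual and purify on nickel resin. On the stained gel and anti-His blot, I'll look for a band at the unmodified size with no ladder above it. Then I'll exchange the buffer, measure the concentration and freeze aliquots.

I'll go ahead with the strain I've been given.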